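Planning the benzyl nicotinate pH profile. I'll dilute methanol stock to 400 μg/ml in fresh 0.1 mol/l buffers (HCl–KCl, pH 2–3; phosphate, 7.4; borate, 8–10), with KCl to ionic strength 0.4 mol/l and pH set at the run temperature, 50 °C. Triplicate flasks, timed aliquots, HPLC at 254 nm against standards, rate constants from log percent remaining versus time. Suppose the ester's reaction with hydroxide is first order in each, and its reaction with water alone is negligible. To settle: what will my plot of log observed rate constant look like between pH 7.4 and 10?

Your assumptions give kobs = kOH[OH⁻]. Temperature and ionic strength are matched, but the buffer changes between pH 7.4 and 8, so any borate catalysis would not cancel. At 50 °C, borate anion outnumbers hydroxide by roughly 2,000 to one at pH 8 and 200 to one at pH 10. Doubling the pH 8 rate would therefore need about 1/2,000 of hydroxide's reactivity. That is plausible for an activated aryl ester, but unlikely with benzyl alcohol as the leaving group and no neighbouring hydroxyl to bind boron. Even a doubling would lift that point only 0.3 log units against a total rise of 2.6.

The acid released could also lower the pH, but 400 μg/ml is only about 1.9 mmol/l against 100 mmol/l buffer. Drift should be roughly 0.1 unit at worst on complete hydrolysis, and less early on.

Expect an essentially straight line with a slope close to +1, with the phosphate point on or near the line through the borate points. The rate constant should rise tenfold per pH unit, or about 400-fold from pH 7.4 to 10, so sample the most alkaline flasks early and quench the aliquots. When extracting kOH, use pKw at 50 °C, about 13.26.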